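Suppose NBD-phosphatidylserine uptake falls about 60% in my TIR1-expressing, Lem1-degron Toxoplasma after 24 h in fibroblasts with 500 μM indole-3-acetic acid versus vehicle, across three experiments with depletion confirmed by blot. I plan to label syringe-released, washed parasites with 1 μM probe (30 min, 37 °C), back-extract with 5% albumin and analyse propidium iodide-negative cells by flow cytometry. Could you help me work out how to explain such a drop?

Albumin removes probe from the outer leaflet and propidium iodide gating excludes leaky cells, so your signal represents lipid internalised by intact parasites. Could auxin itself lower it? This is the standard Toxoplasma dose, at which untagged TIR1 parasites grow essentially normally for days, and washing removes most of it before labelling. A direct effect approaching 60% is therefore unlikely, as the usual parental comparison with and without auxin should confirm. Lem1 belongs to the CDC50 family, whose members help P4-ATPase flippases fold, reach their membrane and function. The best explanation is that depleting Lem1 disables its partner flippase, reducing inward transport of phosphatidylserine across the parasite's plasma membrane.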